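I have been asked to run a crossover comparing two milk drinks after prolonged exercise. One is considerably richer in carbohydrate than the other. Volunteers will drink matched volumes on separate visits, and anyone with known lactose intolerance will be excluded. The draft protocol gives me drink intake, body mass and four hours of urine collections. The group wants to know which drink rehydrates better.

I should weigh stool after each drink as well. Hard exercise can impair absorption even in people who normally tolerate milk, and unabsorbed carbohydrate holds water in the bowel. Intake minus urine counts that water as kept, so the richer drink could win on paper while losing more overall.

For each visit, I will subtract urine, stool water, sweat and respiratory losses from water consumed, then compare within each person. I will take stool water as 75–90% of stool mass. If the winner changes across that range, I will call the comparison unresolved.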